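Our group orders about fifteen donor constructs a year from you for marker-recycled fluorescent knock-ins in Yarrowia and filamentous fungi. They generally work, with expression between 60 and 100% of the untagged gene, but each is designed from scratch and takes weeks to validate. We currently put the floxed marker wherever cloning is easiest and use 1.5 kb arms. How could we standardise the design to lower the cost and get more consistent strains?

The most useful change is to fix the marker position. Each excision leaves a 34 bp loxP site, which can reduce expression from an intron, promoter or UTR and may explain some of your spread. Comparing scar position with expression in your existing strains is a free first check. Start with any scars in short introns, which may splice poorly even with their splice signals intact.

I'd standardise on the following:

- Use one layout: left arm, flexible linker, fluorophore, terminator, floxed marker, right arm. The scar then lies outside the transcript, though you should check that it avoids the neighbouring promoter.
- Keep one verified, codon-optimised tag and marker module per host, with fixed Golden Gate or Gibson junctions, so only the arms are new.
- Trial 500 bp to 1 kb arms in Ku-deficient strains, or about 500 bp with Cas9. Keep 1.5 kb for wild-type backgrounds without cutting.
- Use lox66 and lox71 for repeated tagging, to limit recombination between old scars.

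Where native 3' regulation matters or the tag must be N-terminal, use marker-free Cas9 editing, or a URA3 or pyrG marker that loops out between repeats of native sequence or the tag. For N-terminal tags on nonessential genes in filamentous fungi, you could also put the floxed marker about 7 bp upstream of the start codon, oriented so the scar adds no ATG. Scar tolerance varies with gene and host, so check expression against the untagged gene.

Validate every strain the same way, with junction PCRs, one sequenced amplicon spanning the locus, a copy number check and expression in three isolates after excision. Pilot the design on two previous targets, including your worst performer. If that stays low, try the other terminus.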